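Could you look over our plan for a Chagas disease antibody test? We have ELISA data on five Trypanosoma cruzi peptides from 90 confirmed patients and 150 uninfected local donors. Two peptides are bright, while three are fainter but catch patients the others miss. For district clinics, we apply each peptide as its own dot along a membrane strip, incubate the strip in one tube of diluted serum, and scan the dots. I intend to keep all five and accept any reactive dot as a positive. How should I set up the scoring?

The standard approach is to choose complementary peptides and add up the patients they cover, as you have done. Its weakness appears when the peptides are then mixed onto one surface. Even with surplus antigen, the signal is typically lower than that of the best peptide alone, probably because fewer antibodies can bridge two identical copies. Bright peptides usually withstand this, but fainter ones can slip under the cutoff. Labs have had inconsistent results with small mixtures, so a blended dot or well would need its own cutoff and a direct comparison with its components on the same sera.

Your peptides each have their own dot, so that concern does not arise. Bathing in the same serum does not change which peptides lie next to one another. Keep all five and set up the scoring in the normal way.

1. Include a dot without peptide for background, and a control dot that shows serum and conjugate were added. Reject any strip whose control fails.
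2. Choose a serum dilution and development time using a few strong, weak and negative samples, and then hold both constant.
3. Run your patients and donors, subtracting each strip's background from its five peptide readings.
4. Derive a cutoff for every dot from the donors' strip readings, since ELISA absorbances do not translate into scanner units.
5. Apply your rule that any reactive dot counts. Check the false-positive rate for the whole strip, and tighten the cutoffs if it is too high.
6. Divide the number of patients detected by 90 for a provisional sensitivity, and check agreement with the ELISAs as a routine part of moving to a membrane.
7. Freeze the scoring and validate it on fresh samples, including sera from people with leishmaniasis, which can cross-react.

Your three fainter peptides can add patients without diluting the two bright ones.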